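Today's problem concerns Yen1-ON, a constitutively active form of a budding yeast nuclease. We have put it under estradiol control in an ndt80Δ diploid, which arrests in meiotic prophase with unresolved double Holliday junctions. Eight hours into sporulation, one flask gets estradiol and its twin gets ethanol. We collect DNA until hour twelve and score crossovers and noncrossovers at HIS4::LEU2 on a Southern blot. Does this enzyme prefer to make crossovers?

You will want to subtract one flask from the other. But arrested cells keep breaking their DNA, and in the control those breaks keep becoming noncrossovers. In the induced flask, Yen1 probably cuts the young intermediates first. You would be subtracting noncrossovers that never formed there, so an unbiased enzyme could look almost crossover-specific.

We therefore need a new experiment in which breakage stops once the junctions are made. Put REC104-FRB into an anchor-away strain, so that rapamycin pulls an essential break-forming protein out of the nucleus. When Zip1 staining shows 80–85% of cells fully synapsed, around hour seven, add 1 µg/mL rapamycin. Wait about an hour, take a sample, add 4 µM β-estradiol, and collect through hour twelve.

Keep a flask with rapamycin alone. Its junctions, crossovers and noncrossovers must all level off. If they don't, check depletion and induce later.

Now, within the flask given both drugs, divide the crossovers gained since induction by the noncrossovers gained. About one means unbiased resolution, and well above one means a crossover preference.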